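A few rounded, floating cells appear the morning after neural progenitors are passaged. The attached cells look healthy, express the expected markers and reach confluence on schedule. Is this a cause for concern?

No, this is normal. A few cells are always damaged by dissociation or fail to reattach, and they show up as rounded floaters the next morning. Some may also be dividing cells, which round up and hold on only loosely. Healthy attached cells with the right markers and normal growth tell you the culture is doing well.

Carry on with your usual feeding schedule, and the floaters will come off with the next medium change. There is no need for extra washes, viability tests or changes to a passaging routine that works.

It would only be worth another look if the floaters increased from passage to passage, kept accumulating after feeds, or came with slower growth. In that case, start by shortening the enzyme exposure and pipetting more gently, since rough dissociation is the usual cause.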